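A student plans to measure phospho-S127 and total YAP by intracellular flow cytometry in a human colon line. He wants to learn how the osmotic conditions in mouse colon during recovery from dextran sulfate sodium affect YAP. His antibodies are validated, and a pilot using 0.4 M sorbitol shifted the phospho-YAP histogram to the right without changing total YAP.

1. Does the pilot predict the tissue's response?

No. Customary doses of 0.2 M or higher increase phosphorylation, but milder stress can decrease it.

2. Which treatment should he use, and what should follow?

He should apply 0.1 M for 20 minutes, matching the colon's roughly 100 mOsm/kg rise. Phosphorylation should fall and target transcripts should increase, through OXSR1 and apparently without NLK.

3. Can he take that outcome for granted?

No, because results vary among laboratories. He should compare phospho-to-total ratios at 0, 0.05, 0.1, 0.2 and 0.4 M, keeping timing and density fixed.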